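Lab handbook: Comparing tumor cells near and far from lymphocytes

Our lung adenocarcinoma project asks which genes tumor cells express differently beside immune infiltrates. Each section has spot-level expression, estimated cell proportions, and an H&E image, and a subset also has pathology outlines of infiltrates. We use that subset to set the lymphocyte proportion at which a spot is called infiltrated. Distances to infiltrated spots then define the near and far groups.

The customary choice is the cutoff that best reproduces the outlines, but this counts any infiltrate the pathologist skipped as an error. The cutoff can be pushed too high, placing tumor beside real infiltrates in the far group and blurring the expression contrast.

1. Record all tissue outside outlines as unverified, because even dense infiltrates can go unmarked.
2. List unoutlined spots with estimates above the slide's third quartile plus 1.5 times its interquartile range. These are the strongest disagreements.
3. Mix in as many random other spots, plus outlined ones, so the grades have background and positive references.
4. Obtain three-level infiltration grades on shuffled, spot-sized crops from a second pathologist. Conceal groups and estimates so expectations cannot guide the reading.
5. Run a one-sided rank-sum test of listed against random spots. Higher grades that resemble outlined tissue indicate skipped infiltrates.
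6. Refit the cutoff with reviewed spots corrected, and again with disputed spots excluded. Repeat the gene comparison each time to reveal findings that depend on the labels.
7. Confirm important far regions by marker staining, since this review can overlook infiltrates that the estimates also miss.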